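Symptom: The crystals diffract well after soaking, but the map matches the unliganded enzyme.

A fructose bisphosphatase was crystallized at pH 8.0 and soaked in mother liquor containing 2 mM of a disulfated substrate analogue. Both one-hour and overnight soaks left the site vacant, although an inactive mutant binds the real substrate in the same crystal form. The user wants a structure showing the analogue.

Suspect the soaking pH. Substrate binding does not establish analogue binding, and a shift of 2.5 units can cost a charged analogue around a hundredfold in potency. Holding substrate constant, determine IC50 from the growth pH through and well beyond the activity optimum. Repeat the soak wherever inhibition is greatest and the crystals remain intact, using fresh, heavily buffered solution and almost saturating analogue. Carry the same pH, buffer and analogue concentration into the cryoprotectant. This remedy has little testing across enzymes, so confirm the trend in solution before spending more crystals.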